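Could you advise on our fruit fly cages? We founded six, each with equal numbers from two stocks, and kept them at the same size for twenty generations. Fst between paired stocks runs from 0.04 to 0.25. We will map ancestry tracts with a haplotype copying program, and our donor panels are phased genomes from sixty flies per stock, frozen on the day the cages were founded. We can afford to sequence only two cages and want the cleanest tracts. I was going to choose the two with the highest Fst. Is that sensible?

Yes, choose those two. Divergence becomes misleading when unsampled sources must be inferred through substitute donors that are similarly related to both. In that case, you would need to measure how well the panels distinguish the sources. Your frozen flies sample the actual founding stocks, so the differences between stocks are directly available to the program. With age, mixing proportions and panel size matched, greater divergence should give cleaner tracts.

I would proceed as follows.

1. Confirm the ranking with one set of marker filters for all stocks. Use Weir–Cockerham Fst, adding up the numerators and denominators over sites before taking their ratio.
2. Sequence flies from the top two cages, and fit each cage using its own pair of founder panels.
3. Check that the fitted dates are reasonably near twenty generations, and inspect the ancestry probabilities for uncertain stretches.
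4. If you need an accuracy figure, build artificial mosaics from some founder haplotypes, leave those haplotypes out of the panels, and compare the calls with the known tracts.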